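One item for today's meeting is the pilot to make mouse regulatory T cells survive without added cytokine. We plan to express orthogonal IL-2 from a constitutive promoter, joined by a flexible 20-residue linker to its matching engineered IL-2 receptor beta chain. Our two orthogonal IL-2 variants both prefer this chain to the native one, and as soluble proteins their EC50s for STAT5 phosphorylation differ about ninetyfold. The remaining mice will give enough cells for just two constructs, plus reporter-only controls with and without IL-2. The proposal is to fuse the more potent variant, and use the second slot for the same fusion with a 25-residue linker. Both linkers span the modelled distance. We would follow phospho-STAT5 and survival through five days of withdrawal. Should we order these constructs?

With only two slots, I want them to differ in whatever is most likely to decide success. The proposal treats the variant as settled and the linker as uncertain. But an EC50 describes a soluble cytokine finding its receptor from dilute solution, and tethering removes that search. One ligand confined within a few nanometres has an effective concentration around the millimolar range. Both variants could well saturate their attached chain, so the ninetyfold advantage may largely vanish.

Could the weaker one still fail? Yes, if its defect lies in folding or in recruiting the common gamma chain. As I understand orthogonal IL-2, though, the substitutions lie mainly at the beta interface, where a tether should compensate best.

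Could the stronger one actually be worse? Both prefer the engineered chain, but preference is not exclusivity. Regulatory T cells carry abundant CD25, which captures IL-2, and at membrane concentrations any residual affinity could engage native beta chains on the same cell or its neighbours. Tight, continuous engagement might also drive receptor degradation or feedback inhibition, so that strong early phospho-STAT5 gives poor survival by day five. These are only risks, but the soluble EC50s cannot exclude them, and both proposed constructs would share them.

Then I ask what five more residues would buy. Models can misjudge geometry, but both linkers are flexible and both span the distance. The extension should change local concentration only modestly, which matters little near saturation. I would expect two nearly identical results, and if both were poor we would have spent the last mice without learning whether the other variant works.

The reporter controls already bracket withdrawal and rescue, and the time course can reveal fading signalling, so I see nothing to add there. I cannot say that the weaker variant will win, but I am quite confident that it is the more informative comparison.

I will recommend changing the order to one fusion of each variant, both with the same 20-residue linker, and choosing between them on survival at day five.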